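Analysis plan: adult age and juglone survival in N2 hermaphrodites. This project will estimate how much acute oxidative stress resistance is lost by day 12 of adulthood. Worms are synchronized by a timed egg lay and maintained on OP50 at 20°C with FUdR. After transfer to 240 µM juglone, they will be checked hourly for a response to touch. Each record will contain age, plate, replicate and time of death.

We will test days 1, 3, 5, 8 and 12 together and calculate fractional loss as 1 − (day 12 median survival ÷ peak median survival). Day 1 alone is an unsafe reference, because juglone resistance can start below the day 12 level and crest near day 3. Higher early uptake is an untested explanation, and defenses may really strengthen. Rankings will be checked against paraquat and heat, with any juglone-only reversal labeled assay-specific. Because findings vary among laboratories, a pilot will establish whether and when our worms show a peak.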